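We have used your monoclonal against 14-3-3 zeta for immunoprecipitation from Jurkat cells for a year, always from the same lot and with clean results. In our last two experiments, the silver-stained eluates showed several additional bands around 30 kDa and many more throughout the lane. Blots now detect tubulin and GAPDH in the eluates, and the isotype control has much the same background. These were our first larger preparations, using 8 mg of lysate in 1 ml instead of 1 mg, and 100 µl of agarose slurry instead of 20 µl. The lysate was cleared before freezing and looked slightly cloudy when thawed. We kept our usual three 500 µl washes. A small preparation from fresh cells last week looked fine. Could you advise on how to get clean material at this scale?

The likeliest cause is protein that aggregated during freezing and thawing, compounded by too little washing for five times as much resin. The matching isotype background and clean small preparation indicate that the antibody is working normally.

Use fresh lysate if possible, or freeze cell pellets and lyse them on the day. Dilute to 1 to 2 mg/ml, then spin at 16,000 to 20,000 g for 15 minutes at 4°C immediately before the IP. Your frozen lysate may still be usable if it clears and retains zeta in the supernatant.

Preclear with control agarose for 30 to 60 minutes, then bind for about two hours. Try 40 to 50 µl of slurry, provided that accommodates your antibody. Wash five times with 1 ml for five minutes each, and transfer the beads to a fresh tube before eluting, since aggregates cling to the walls.

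Some bands around 30 kDa may remain because zeta forms heterodimers with other 14-3-3 isoforms. If absent from the isotype control, they are probably real partners. Isoform-specific blots can identify them, but won't exclude direct capture by the antibody. If your conclusions depend on zeta specificity, check that they disappear in an IP from zeta-knockout lysate.

Before committing another large sample, compare 1 mg IPs from fresh, thawed and thawed but respun lysate. If all are clean, concentration and washing are the issue. Should background persist, raise the wash salt to 300 mM NaCl, which may cost weak partners, or pool eight of your usual small preparations.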